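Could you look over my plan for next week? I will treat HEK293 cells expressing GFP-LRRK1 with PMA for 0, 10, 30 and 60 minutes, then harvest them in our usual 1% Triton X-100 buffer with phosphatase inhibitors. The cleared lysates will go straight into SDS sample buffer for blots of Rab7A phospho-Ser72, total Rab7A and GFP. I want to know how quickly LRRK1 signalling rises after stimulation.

A curve drawn from the phospho-Rab7A bands alone could mistake uneven loading for a change in signalling, so divide each band by total Rab7A from the same sample. Your lysis buffer is fine.

Triton becomes a problem when the kinase has to work after extraction. GFP-LRRK1 immunoprecipitated from HEK293 cells is less active when prepared in 1% Triton, which is why an assay on beads calls for 0.3% CHAPS. Your lysates go directly into sample buffer, however. The phosphate you will detect was attached in living cells, before the enzyme met any detergent. Triton also extracts about twice as much total and phosphorylated Rab7A from these cells as CHAPS does, which helps your blots.

Stagger the PMA additions so that all dishes can be harvested together, lyse on ice and load equal protein. Keep exposures in the linear range, and use the GFP blot to confirm comparable expression. Plot phospho-Rab7A / total Rab7A relative to time zero, using your usual Triton buffer for every time point.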